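How far does a yardstick travel? Software trained to trace vessels in eye and chick membrane photographs can draw one wide skin vessel as a mesh, possibly because it has learned to expect narrower ones. Its branch counts then come out far too high.

Neuroscientists who switch to a faster fluorescent activity indicator can see much smaller flashes, partly because the camera misses brief peaks. Judged by the previous indicator's standards, healthy mice seem impaired. Both yardsticks expect new subjects to resemble old ones.

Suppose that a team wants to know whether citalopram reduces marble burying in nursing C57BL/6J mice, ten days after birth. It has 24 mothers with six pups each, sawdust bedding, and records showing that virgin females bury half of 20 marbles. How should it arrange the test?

Those records are the yardstick, and they overpromise. Mothers with pups bury about one marble, at home or elsewhere, so a useful drug could be written off. Recalibrating cannot help when there is almost nothing to reduce.

The team should take the litter away, keeping it warm in another room. After 30 minutes alone, each mother gets 20 minutes with the marbles, and untreated mothers should be checked for ample burying. The dose must also come from mothers. Though the evidence is thin, five daily injections of 5 mg/kg can return separated mothers to nearly no burying while doing nothing measurable in virgins.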